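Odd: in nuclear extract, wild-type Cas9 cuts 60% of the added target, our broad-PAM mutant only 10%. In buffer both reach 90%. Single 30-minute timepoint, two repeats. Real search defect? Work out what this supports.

Possibly, but so far you've shown that the mutant yields less product in extract at 30 minutes. That gap is large enough to take seriously if both repeats agree. A search defect is plausible, since broad PAM recognition gives Cas9 more places to linger, but these data don't isolate it.

I'd consider the explanations in this order:

1. The mutant may be slower everywhere. The 90% in buffer is probably a plateau, and enzymes with half-times of ten seconds and five minutes would both be about there by 30 minutes. Extract could slow both equally and expose that difference. Run a buffer time course from about 10 seconds to 30 minutes, with matched active RNP concentrations.

2. DNA in the extract may sequester the mutant, which is your search hypothesis. Titrate target-free DNA into buffer and see whether the mutant's rate or plateau falls by a larger factor. Try plasmid and sheared genomic DNA separately, since the latter can inhibit far more at equal mass and neither necessarily mimics your extract. Conversely, see whether pretreating extract with micrococcal nuclease rescues the mutant. Stop that with EGTA before adding RNP and target, keep magnesium available, and include a mock treatment. It removes RNA too, so add DNA back to check.

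3. The mutant RNP may lose activity in extract through instability or guide degradation. Preincubate each RNP in extract for 0 or 30 minutes before adding target. Progressive loss suggests inactivation, and checking guide integrity helps separate that from slow trapping. Full preassembly and RNase inhibitor may help.

4. The mutant may be more sensitive to the extract's salt or low free magnesium. Test both enzymes with the same volume of extract buffer, and adjust to match.

Start with time courses in buffer, buffer plus DNA, and extract, taking the latter two out to two hours. Compare each enzyme's fold slowdown against its own buffer rate. Equal slowdowns with similar plateaus argue against a mutant-specific search problem. A larger mutant slowdown, reproduced by DNA and relieved by nuclease, supports interference by competing DNA. Calling it slower search specifically would take a measurement of target binding rates.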